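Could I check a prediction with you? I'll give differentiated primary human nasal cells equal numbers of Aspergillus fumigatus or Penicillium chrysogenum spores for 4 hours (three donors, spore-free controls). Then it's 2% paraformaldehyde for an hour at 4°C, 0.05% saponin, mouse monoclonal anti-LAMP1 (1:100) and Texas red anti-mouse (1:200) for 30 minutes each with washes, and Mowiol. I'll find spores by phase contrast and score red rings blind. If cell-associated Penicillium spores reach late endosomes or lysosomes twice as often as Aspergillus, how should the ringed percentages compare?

We're dividing ringed spores by cell-associated spores for each fungus, so missing the same fraction of rings in both cancels out. What might differ between the species?

First, their walls could bind antibody or autofluoresce differently, which spore-free controls wouldn't reveal. False rings wouldn't cancel even if equally common: true values of 20% and 10% become 28% and 19% if a tenth of the negatives look ringed. But that requires many convincing false rings. With a monoclonal primary, washes and red detection, we'd expect wall background to be faint beside real LAMP1 staining. Staining spores without cells would confirm that cheaply.

Second, Aspergillus germinates much better at 37°C, which could change what we recognise as a spore. At four hours, though, we expect early swelling with few if any germ tubes, so both species remain countable by phase contrast. Differences in how many spores stick are already handled by our denominator.

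So we should see a ringed percentage about twice as high for Penicillium, for example 20% against 10%, comparing within each donor. That reflects uptake and trafficking together, since cell-associated spores include those still on the surface.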